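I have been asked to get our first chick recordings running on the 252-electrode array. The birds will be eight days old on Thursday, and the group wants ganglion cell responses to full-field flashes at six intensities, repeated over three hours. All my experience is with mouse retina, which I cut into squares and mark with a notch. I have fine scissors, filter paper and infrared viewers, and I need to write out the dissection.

My usual shape is the first thing to change. In chick, corners tend to start spreading depression, even in raised magnesium. The depolarisation travels a few millimetres a minute, so an injury at the edge could cost me every channel. I need a rounded piece that has never been folded, and that matters more than its size.

I will work under infrared in oxygenated, high-magnesium Ringer.

1. I open the eye with as few cuts as I can, halve it dorsoventrally and remove the vitreous.
2. I take a full-thickness slab about 4 mm square from the central dorsal region. I avoid the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane hinder recording.
3. I lay it ganglion cells down on filter paper and rest that briefly on absorbent tissue until the retina flattens and sticks. I note any folds now.
4. I peel away the sclera, choroid and pigment epithelium, resubmerge the paper and free the retina.
5. I cut 2–3 mm from an area that never folded, going smaller if I must.
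6. I round every corner before transfer. A sketch replaces my notch, and I make no slits. A biopsy punch is tempting, but it is untested here and might crush the rim.
7. I move the piece on a spoon, steadying its margin with forceps, then trim off the gripped part in the chamber along a smooth curve.
8. I brush it into place ganglion cells down, wick off the fluid, and add Ringer on top as soon as it meets air.
9. I allow about 30 minutes for attachment and perfuse with normal-magnesium Ringer at 37 °C.

The benefit of rounding alone has not been quantified, so I will check for steady flash responses across the array. If I see an advancing milky front, I will look for a corner, fold or grip mark at its source and correct that next time.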